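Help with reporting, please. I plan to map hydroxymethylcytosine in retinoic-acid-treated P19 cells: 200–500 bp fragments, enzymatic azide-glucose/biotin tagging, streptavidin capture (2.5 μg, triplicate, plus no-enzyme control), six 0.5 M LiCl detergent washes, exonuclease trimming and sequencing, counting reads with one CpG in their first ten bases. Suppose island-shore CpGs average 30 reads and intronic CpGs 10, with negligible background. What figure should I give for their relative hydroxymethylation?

The exonuclease stalls near a tagged, bead-bound base, so the reads assigned to a CpG track how many input molecules were hydroxymethylated there. Your averages are already per CpG and background is negligible, so the ratio is simply 30 divided by 10.

Shore fragments are richer in CpGs and may carry several biotins, which could inflate that ratio if singly tagged fragments were often lost. However, one biotin binds streptavidin essentially irreversibly on this timescale, and 0.5 M LiCl detergent washes will not strip it off. With beads in the usual excess, one tag is enough to retain a 200–500 bp fragment, so extra tags add little. Nor do they multiply the reads, since each trimmed strand supplies only one start position. Capture preference is therefore an implausible source of a threefold difference.

Report approximately threefold higher hydroxymethylation signal per assayed CpG in island shores than in introns (30 versus 10 mean reads), as a relative measure, with uncertainty calculated from your triplicates.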